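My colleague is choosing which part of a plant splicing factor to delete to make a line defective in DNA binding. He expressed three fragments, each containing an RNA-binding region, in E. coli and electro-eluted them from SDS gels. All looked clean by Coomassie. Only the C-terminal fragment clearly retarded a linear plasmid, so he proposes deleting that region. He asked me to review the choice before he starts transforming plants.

All three fragments bind RNA, and all were made in cells full of it. Bacterial RNA can stay with a protein through boiling in SDS, electrophoresis and elution, and can suppress DNA binding. His map might therefore reflect which fragment carries the least RNA, and the deletion could leave a DNA-binding region intact. I recommend the following work first.

1. Incubate three 500 ng samples of each fragment for 30 minutes at 37°C with buffer, 2 units of DNase I, or 0.5 units of RNase A plus 20 units of RNase T1. Identify contaminants on stained 1% agarose by which enzyme removes them.

2. Divide each stock. Digest one portion with the lowest RNase dose that clears the RNA, mock-incubate another, and save some untouched for RNA-binding controls. Omit DNase, which would attack the probe.

3. Verify that the digested protein stays soluble, shows no RNA on a gel, and has an A260/280 around 0.5–0.7 once digestion products are removed. If it precipitates or retains RNA, try anion exchange or on-column 4–8 M urea washes with refolding. These can remove most RNA, although their effect on DNA binding is untested.

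4. Make the decisive comparison by titrating equally aged treated and mock portions together. Start with 0.1–0.8 µg protein and 10–15 ng linear DNA for 30 minutes at 37°C, adjusting to span the shift.

5. Include DNA alone, DNA with each carried-over RNase concentration, and both protein portions without probe. RNase A can bind DNA, and co-purified DNA can imitate a complex.

Score a fragment as positive if free probe disappears with increasing protein and no control reproduces the shifted band. Evidence for masking is limited, so his map may hold. If another fragment gains activity, however, he should redesign the deletion. Binding in the plant will need its own test.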